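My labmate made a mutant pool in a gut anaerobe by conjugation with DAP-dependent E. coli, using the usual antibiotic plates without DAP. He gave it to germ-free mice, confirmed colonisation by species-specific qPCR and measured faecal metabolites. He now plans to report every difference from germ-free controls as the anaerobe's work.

That conclusion is premature, because the E. coli donor can survive those plates and reach the mice, where his qPCR cannot detect it. How commonly this happens is unknown. He should plate the outgrown inoculum aerobically with and without DAP. Even if nothing grows, he should test faecal DNA by shotgun profiling or E. coli qPCR, with negative and donor-spiked controls, and confirm positives by culture and donor-specific markers. If donor is present, he should report a mixed exposure and reproduce the key differences with a donor-free inoculum before crediting the anaerobe.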